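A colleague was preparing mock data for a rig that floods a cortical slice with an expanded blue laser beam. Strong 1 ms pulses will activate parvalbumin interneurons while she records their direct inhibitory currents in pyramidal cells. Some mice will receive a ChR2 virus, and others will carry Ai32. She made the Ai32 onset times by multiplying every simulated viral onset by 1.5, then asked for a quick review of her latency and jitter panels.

The later Ai32 onsets are reasonable, but the multiplication should become an addition. Multiplying latencies by 1.5 also multiplies their standard deviation by 1.5, which builds in a loss of precision that she has no reason to expect.

Reporter expression is presumably weaker, so the interneurons take longer to reach threshold. A strong pulse should still get them there at nearly the same moment on every trial, and the many converging inputs smooth what variation remains. For a repeatable delay c, the mean latency grows by c while SD(L + c) = SD(L).

She should simulate both groups with the same small trial-to-trial noise and add an offset, taken from pilot recordings, to the Ai32 group. Her latency panel will then show a shift, and her jitter panel will show two low, overlapping clusters.

Direct evidence for similar jitter comes from a different pathway, so she should check it here. With light matched between groups, she can measure onset on single sweeps and compare each cell's mean and standard deviation separately.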